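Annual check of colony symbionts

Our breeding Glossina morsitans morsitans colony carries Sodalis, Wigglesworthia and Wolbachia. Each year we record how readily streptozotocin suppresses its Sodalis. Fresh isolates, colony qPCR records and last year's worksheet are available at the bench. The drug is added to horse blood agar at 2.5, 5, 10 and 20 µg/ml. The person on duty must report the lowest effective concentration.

1. Keep the listed concentrations, because the drug goes only into agar. Fed to breeding females, they would atrophy ovaries and end deposition after one cycle despite normal Wigglesworthia, which is why founders receive 0.5 µg/ml continuously. No fly is exposed here.
2. Spot equal inocula onto fresh drug plates and drug-free plates, so that growth is comparable.
3. Incubate microaerophilically until the controls grow clearly, since Sodalis is slow.
4. Report the lowest concentration preventing visible growth, as bacterial inhibition is the only endpoint needed.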